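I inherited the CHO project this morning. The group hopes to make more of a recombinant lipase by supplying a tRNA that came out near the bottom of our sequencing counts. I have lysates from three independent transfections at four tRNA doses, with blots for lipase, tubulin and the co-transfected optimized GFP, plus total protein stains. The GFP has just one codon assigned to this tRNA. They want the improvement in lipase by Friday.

My instinct is lipase over GFP, but that lone codon guarantees nothing. In HEK293 cells, extra tRNA-Thr(UGU) lifts optimized GFP despite a near absence of matching codons. Anything similar here would cancel part of our gain. I don't know whether it carries over to CHO, so I need to look.

I'll express lipase and GFP separately per total protein, divide each by its zero-dose value, and average the transfections to smooth out delivery. If GFP holds steady, I can normalize to it. If it climbs, I have two responding proteins to report.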